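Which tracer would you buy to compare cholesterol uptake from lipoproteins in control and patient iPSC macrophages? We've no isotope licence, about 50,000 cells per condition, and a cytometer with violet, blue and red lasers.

I'd buy ready-made DiI-labelled lipoproteins, starting with DiI-oxidised LDL if your question is foam cell formation, or native DiI-LDL if it concerns the LDL receptor. DiI is bright enough with your blue laser in the PE channel, suffers less from macrophage autofluorescence than green dyes, and works comfortably with 50,000 cells. It reports lipoprotein uptake as a proxy for cholesterol delivery, so describe it that way.

Start with 10 µg protein/mL for three hours in serum-free medium with 0.5% BSA. For native LDL, first give them a night in lipoprotein-deficient medium. Wash, detach gently with Accutase, add a violet viability dye and aim for 5,000 live singlets. Staining and washing in one low-binding plate limits losses.

Include unlabelled cells for every line, since patient cells may differ in autofluorescence, plus a 4°C binding control and competition with thirtyfold excess unlabelled lipoprotein. Compare background-subtracted medians across at least three differentiations, using one lipoprotein lot.

If you need to follow the sterol itself, particularly from HDL, choose particles loaded with a cholesteryl ester carrying BODIPY on the sterol, accepting more preparation. If you suspect altered surface binding, pHrodo Green LDL helps because it brightens after internalisation, though lysosomal pH differences can confound it. I'd avoid free NBD or TopFluor cholesterol here, since both transfer into membranes without particle uptake.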